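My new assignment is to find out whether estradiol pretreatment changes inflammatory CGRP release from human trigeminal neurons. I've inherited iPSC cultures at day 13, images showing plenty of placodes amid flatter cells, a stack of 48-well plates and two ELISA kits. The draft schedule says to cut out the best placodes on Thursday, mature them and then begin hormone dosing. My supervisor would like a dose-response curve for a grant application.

A CGRP signal arises when placode cells mature into peptidergic neurons and then secrete their peptide on stimulation. Staying peptidergic seems to require an unidentified cue from the neighboring flat cells. If I cut the placodes out on Thursday, they will lose CGRP, and I could get a flat curve that says nothing about estradiol.

So the neighbors have to come along. Rat astrocytes wouldn't replace them, because they bring back resting secretion but not the response to inflammatory soup. Nor can I leave the dishes unpassaged, as they would overgrow.

On day 15 I'll coat plates with Matrigel, treat each whole dish with Accutase and ease it into single cells, checking progress by microscope. My medium needs N2, B27 lacking vitamin A, BDNF at 20 ng/mL, ascorbic acid at 0.2 mM and forskolin at 2 µM. At 200,000 total cells/cm², a 0.95 cm² well takes 190,000 cells. This recipe hasn't been widely tested, so I'll also seed some lighter and heavier wells and compare crowding and release. I'll leave out antimitotics and sorting, and wait until at least day 55.

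Before dosing, I want to see CGRP in most cells carrying a neuronal marker, and about half the neurons responding to 10 µM capsaicin. Lingering RUNX1 and RET with no CGRP would mean I have the wrong fate.

I also need a working assay. Four hours of 80 mM KCl is my positive control. Soup for 24 hours should give around three to five times vehicle release, and 10 µM sumatriptan, added an hour early and kept in, should blunt that rise. Forskolin promotes release too, so every well gets the same amount.

Once those checks pass, I can divide soup release by matched vehicle release at each estradiol dose and plot the curve.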